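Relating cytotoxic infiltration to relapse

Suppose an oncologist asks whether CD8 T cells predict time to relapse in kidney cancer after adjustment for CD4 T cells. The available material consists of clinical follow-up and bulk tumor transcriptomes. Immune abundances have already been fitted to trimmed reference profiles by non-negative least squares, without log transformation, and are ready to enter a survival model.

Hazard ratios inherit errors in these predictors. Genes moderate in references but huge in tumors escape trimming and can dominate squared error, inflating one subset at the other's expense.

Therefore, correlate the subsets first. When r ≤ -0.3, collect every tumor's most abundant signature gene, exclude that whole collection from tumors and references, and estimate again. Continue until r exceeds -0.3, then model relapse with the revised values. Reserve pooling for persistent anticorrelation or exhausted markers. This threshold is heuristic, so disclose the exclusions and both correlations, and seek confirmation by staining.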